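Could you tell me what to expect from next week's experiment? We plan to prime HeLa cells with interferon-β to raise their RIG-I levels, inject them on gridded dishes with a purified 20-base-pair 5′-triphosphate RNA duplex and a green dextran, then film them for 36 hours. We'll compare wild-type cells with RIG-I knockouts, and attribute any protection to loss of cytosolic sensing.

You're examining one pathway by itself, which can overlook a partner that is harmful only in company. That happens with long double-stranded RNA in HeLa cells, even after injection. PKR halts translation and depletes the caspase-8 inhibitor cFLIP, allowing an otherwise mild endosomal, TLR3-type signal to kill.

However, that partnership requires an RNA long enough to engage those sensors. PKR needs roughly 30 base pairs of duplex and TLR3 about 40 or more, whereas yours has 20.

Short triphosphate duplexes act through RIG-I, IRF-3 and interferon. Expect slow, partial death from about 16 hours in wild-type cells, and protection in the knockouts. Run the comparison as planned, and read it as you propose.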